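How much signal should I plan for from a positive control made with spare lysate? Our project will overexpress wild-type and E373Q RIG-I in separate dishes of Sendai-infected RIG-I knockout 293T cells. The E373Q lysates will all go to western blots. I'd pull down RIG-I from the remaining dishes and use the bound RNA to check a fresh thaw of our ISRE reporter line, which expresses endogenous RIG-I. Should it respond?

Your RNA will come entirely from the wild-type dishes, so a healthy reporter line should respond clearly. It is the overexpressed E373Q pulldown from Sendai- or measles-infected cells that gives abundant RNA with activity near background, and none of that material enters your assay. Overexpressed wild-type RIG-I recovers stimulatory RNA.

Seed 2.5×10^5 reporter cells per well in a 24-well plate, transfect 250 ng, and compare with a GFP pulldown after 24 hours. Use it as your positive control as planned.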